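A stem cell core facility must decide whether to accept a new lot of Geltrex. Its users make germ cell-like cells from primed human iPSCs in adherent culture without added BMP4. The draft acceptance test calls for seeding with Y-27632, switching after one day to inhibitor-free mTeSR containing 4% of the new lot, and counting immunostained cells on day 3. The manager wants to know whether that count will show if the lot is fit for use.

Positive counts arise when amnion-like cells appear first and induce germ cell fate in adjacent cells. Whether this happens depends on how soon the matrix is laid over the culture.

**Question 1. Would a count of zero justify rejecting the lot?**

It would not. Even good Geltrex, first added at 24 hours, gives epiblast-like or amniotic cysts lacking germ cell-like cells. The draft schedule could make every lot look defective.

**Question 2. How should the test be run?**

Seed 30,000 cells/cm² on a 1% Geltrex coat, in mTeSR with 10 µM Y-27632. About 2 hours later, apply cold-mixed 4% Geltrex in mTeSR, again with 10 µM Y-27632. The ROCK inhibitor belongs in this overlay because its withdrawal is not due until 24 hours after seeding. Daily overlays from that point omit it.

**Question 3. What should guide acceptance?**

Use the day 3 proportion of all cells that co-express TFAP2C, SOX17 and NANOG, expecting a few percent. The best interval is only coarsely known, so try the lot at 2, 12 and 24 hours and judge by those counts.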